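Dear colleague,

A test that gives full marks for a fraction of normal activity can conceal a large loss.

When a receptor gene is deleted in parts of a mouse's brain, a region can support normal behaviour although many of its neurons lack the receptor's currents. Possibly the remaining neurons suffice for the task. Recording from single cells exposes the damage.

Likewise, interferon makes cells coat a parasite's compartment with defensive proteins, and a kinase can hinder that coating. After heavy interferon treatment the kinase appears ineffective, possibly because it is swamped with targets. In both cases, something is judged intact by a test that is easy to pass.

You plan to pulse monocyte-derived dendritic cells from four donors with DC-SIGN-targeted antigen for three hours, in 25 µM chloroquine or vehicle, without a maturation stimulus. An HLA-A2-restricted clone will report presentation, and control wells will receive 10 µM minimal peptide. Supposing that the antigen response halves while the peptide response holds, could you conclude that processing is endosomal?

Your peptide wells are the easy test. So much peptide, like so much interferon, probably drives the response to its limit, and the remaining HLA-A2, like the remaining neurons, may suffice. Scarce processed peptide has no such margin, so you could blame processing for a shortage of presenting molecules.

You could conclude only that the response is chloroquine-sensitive. Limited evidence shows that this very exposure can lower surface HLA-A2 while peptide responses stay normal, which might explain little or all of your inhibition. Stain HLA-A2 after identical treatment, and divide background-subtracted fluorescence with drug by that with vehicle for each donor. Also retest with peptide diluted to match the antigen response. Then assign the route using 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, checking HLA-A2 and viability for each. Do this with and without 100 ng/ml LPS added alongside antigen, since TLR4 stimulation can make the same antigen proteasome-dependent.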